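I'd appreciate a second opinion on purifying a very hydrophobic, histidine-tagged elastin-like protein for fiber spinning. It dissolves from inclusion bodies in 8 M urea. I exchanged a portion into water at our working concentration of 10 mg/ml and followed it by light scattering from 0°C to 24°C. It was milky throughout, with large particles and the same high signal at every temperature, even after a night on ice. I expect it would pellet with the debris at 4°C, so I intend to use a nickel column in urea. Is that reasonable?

Yes, go ahead with the column. Predicting wholesale loss in a cold spin is misleading when a protein is only beginning to aggregate at that temperature and finishes well above it. In that case most can remain in the supernatant, and a brief spin is worth trying before resorting to urea.

Your sample is already milky at 0°C, and warming produces no further rise. It is therefore well past the onset of aggregation at any temperature you could use in water. Cutting the spin to a couple of minutes is unlikely to rescue it, and your expectation that it will follow the debris is sound.

Keep the main extract in buffered 8 M urea, clarify it normally, and load it onto nickel resin equilibrated in the same buffer. Wash and elute with imidazole, maintaining the urea throughout. Urea's suppression of the thermal transition is no obstacle, because capture depends on the tag. Run the load, flow-through and eluates on a gel, then pool the clean fractions for your fiber work.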